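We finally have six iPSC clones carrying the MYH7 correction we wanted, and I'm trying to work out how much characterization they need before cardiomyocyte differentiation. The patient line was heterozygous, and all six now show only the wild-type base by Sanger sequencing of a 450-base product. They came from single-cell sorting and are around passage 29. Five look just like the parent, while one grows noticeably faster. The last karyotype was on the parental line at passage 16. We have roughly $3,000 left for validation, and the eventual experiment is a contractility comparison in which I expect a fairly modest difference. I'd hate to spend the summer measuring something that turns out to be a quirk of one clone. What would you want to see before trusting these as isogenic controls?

Above all, I'd want proof that each clone still has two MYH7 alleles. A deletion removing a primer site, or copy-neutral loss of heterozygosity, gives the same clean Sanger trace as a correction.

I'd work in this order, with approximate costs:

- Check the locus in all six ($500). Sequence a several-kilobase amplicon spanning the edit and SNPs heterozygous in the parent, and measure copy number by ddPCR or qPCR. Make sure the primers distinguish MYH7 from MYH6.
- Run SNP arrays on the best three and the current parent ($1,400). These confirm identity and reveal copy changes and long homozygous stretches. The passage 16 karyotype predates editing and sorting.
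- Test for 20q11.21 gain by qPCR, mycoplasma and pluripotency markers ($400).
- Sequence the top five or so predicted off-target sites in the finalists ($250).

Set the fast grower aside. It may have a 20q gain or TP53 mutation, and a normal karyotype would exclude neither. Bank everything now, and keep the remaining money for testing a replacement.

For a modest contractility difference, use three corrected clones and ideally two or three uncorrected clones from the same sort, checked likewise. Otherwise, subclone the parent. Run at least three differentiations side by side, measure blind at a fixed pacing rate, and account for clone and batch in the analysis, since wells aren't independent replicates.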